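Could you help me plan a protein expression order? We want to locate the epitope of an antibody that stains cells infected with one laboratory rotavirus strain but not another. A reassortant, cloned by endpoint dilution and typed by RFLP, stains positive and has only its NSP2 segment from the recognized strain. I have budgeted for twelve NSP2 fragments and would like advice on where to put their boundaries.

Hold the order until you have confirmed NSP2, because all twelve fragments depend on that one stock. Endpoint dilution can leave two viruses together, and digests can miss the second virus's segments or a new mutation. Your antibody might therefore recognize another protein.

Sequence all eleven segments from the stained passage and both parents. Check the raw traces for paired parental peaks at several sites, and list new changes. Plaque-purify again, then genotype and stain several subclones, plus an independently derived reassortant. If staining still follows NSP2, design overlapping fragments from the verified sequence.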